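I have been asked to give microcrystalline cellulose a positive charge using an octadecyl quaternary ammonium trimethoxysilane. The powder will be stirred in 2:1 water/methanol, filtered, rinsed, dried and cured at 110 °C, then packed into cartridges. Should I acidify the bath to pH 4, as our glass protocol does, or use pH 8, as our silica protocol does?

The treatment has to survive a rinse before anything has been baked on. Wherever fixing follows washing, only material that has already taken hold gets fixed, so a bath that keeps its reagent stable may deposit very little.

Here acid stabilizes the silanols, and the filter funnel offers them a way out. Cellulose nanofibrils handled in this order retain essentially no silane at pH 4, probably because condensation lags. My powder is coarser, so I can only suspect the same, but I could end up packing cartridges with plain cellulose.

I'll choose pH 8, which gives wash-resistant charge on nanofibrils, allowing two hours for hydrolysis and 24 hours with the powder at room temperature. A small pH 4 batch and an untreated one will go alongside. Infrared bands near 2850 and 1467 cm⁻¹ after ethanol washing should show which retains silane. I'll also check by microscopy for the aggregates that pH 8 can bring.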